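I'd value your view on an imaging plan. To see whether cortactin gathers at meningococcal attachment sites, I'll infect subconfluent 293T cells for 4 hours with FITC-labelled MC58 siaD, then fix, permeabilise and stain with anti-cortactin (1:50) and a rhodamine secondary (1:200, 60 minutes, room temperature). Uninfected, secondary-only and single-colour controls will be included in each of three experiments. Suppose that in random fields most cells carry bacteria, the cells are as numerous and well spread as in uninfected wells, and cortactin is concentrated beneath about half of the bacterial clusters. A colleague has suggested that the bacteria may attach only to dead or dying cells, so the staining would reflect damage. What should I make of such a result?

The telling detail is that the infected cells remain as numerous and well spread as the uninfected ones. 293T cells adhere loosely, and dying ones readily round up and wash away during staining. For your colleague's explanation to hold, most of the culture would have to be dying, since most cells carry bacteria, while showing neither cell loss nor a change in shape. That is very unlikely, and random fields guard against your having picked a damaged minority. Discrete cortactin patches directly beneath bacteria also fit local actin remodelling much better than general injury.

Provided the secondary-only and single-colour controls exclude nonspecific secondary binding and FITC bleed-through, I would conclude that cortactin is recruited to meningococcal attachment sites on these cells. Seeing it at about half of the clusters is reasonable, because attachment is unsynchronised and recruitment can be transient. Go ahead as planned, and report the fraction of cortactin-positive clusters for each of the three experiments, alongside the cell counts and representative images.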